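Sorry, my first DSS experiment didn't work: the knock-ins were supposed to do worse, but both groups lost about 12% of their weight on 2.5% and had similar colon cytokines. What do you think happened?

Your DSS worked: 12% weight loss on 2.5% is a normal response, and it generally leaves room to see mice do worse. Either the knock-in has little effect under these conditions, or this first experiment couldn't resolve it. I would consider these explanations:

1. The readouts or group size missed a modest effect. Weight and bulk cytokines are noisy and can match despite different tissue damage. Compare colon length, bleeding scores and blinded histology of Swiss rolls. About eight to twelve mice per genotype, matched for age and sex, is a reasonable start.

2. Cage effects obscured it. Microbiota strongly influences DSS colitis, so use littermates with genotypes mixed across several cages, and track water intake.

3. The timing was wrong for the phenotype. Some mutations impair repair, which only shows after DSS is withdrawn. Give five days of DSS, then water, and follow recovery to day 12 to 14.

4. The dose hid a lower threshold for injury. Susceptible mice often separate best at a dose that barely affects controls, so try 1.5 to 2%.

Before using more animals, confirm the genotypes, plot each mouse's full weight curve by cage and sex, and section any colon you saved. Clustering by cage points to housing, late divergence points to repair, and extensive ulceration in both groups argues for a lower dose. If your prediction came from a paper, compare its zygosity, background and schedule with yours.

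Next I would pilot 1.5% and 2% in three or four wild types each, choose the dose giving about 5% loss, and run the littermate comparison through recovery. Buy enough of one lot of 36 to 50 kDa DSS for the whole series, since potency varies, and replace the solution every two or three days. If you use qPCR, clean the RNA with lithium chloride, because residual DSS inhibits the enzymes.

If that comparison also shows nothing, I would accept that the allele has no large effect on acute DSS colitis.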